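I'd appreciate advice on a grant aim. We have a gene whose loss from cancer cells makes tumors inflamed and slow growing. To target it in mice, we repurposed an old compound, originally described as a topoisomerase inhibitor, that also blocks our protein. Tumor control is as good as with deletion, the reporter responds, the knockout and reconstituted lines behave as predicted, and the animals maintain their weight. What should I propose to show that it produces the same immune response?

The topoisomerase activity catches my eye. Leukocyte precursors and activated lymphocytes divide rapidly, and your compound reaches them, whereas the deletion stays within the cancer. Your validation would miss their loss. Acriflavine shares this activity and can cut tumor leukocytes by about half while working without adaptive immunity, the opposite of deleting its target, Ago2.

Write the aim so that infiltration may go either way. Quantify CD45+ cells and subsets per milligram at about five days and afterward. Should they decline, look at blood, spleen and dosed knockout tumors for effects beyond your target in cancer cells.

In parallel, give each intervention its own control in immunocompetent and Rag2-deficient mice. Express mean volume as a fraction of control, and test whether host changes the effect on log volumes. A fraction that remains equally low in deficient mice means T and B cells are dispensable.

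Make agreement with the knockout on both measures your milestone, with genetics and a second compound as the fallback. Experience across laboratories is mixed and the toxicity explanation is unproven, so pilot this first.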